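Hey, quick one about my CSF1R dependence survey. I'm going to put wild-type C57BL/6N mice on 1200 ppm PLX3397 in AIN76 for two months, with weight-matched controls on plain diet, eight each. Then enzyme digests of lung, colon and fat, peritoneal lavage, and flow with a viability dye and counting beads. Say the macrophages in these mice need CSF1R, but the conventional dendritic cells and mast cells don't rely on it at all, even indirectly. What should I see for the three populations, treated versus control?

Let's picture the survey ending with the wrong conclusion, that all three populations need CSF1R, although weights matched, viability was good and the beads behaved. What could those checks have missed?

We might blame digestion or gating, since macrophages and dendritic cells share CD11c and MHC II. But CD64 and CD26 help separate them, bead counts avoid the shifting percentages caused by macrophage loss, and lavage needs no digestion. That is unlikely to produce broad losses across tissues.

So we go back to the food. PLX3397 inhibits KIT at roughly the same potency as CSF1R, and it also inhibits FLT3, though more weakly. Mast cells depend on KIT for survival, and conventional dendritic cells depend on FLT3 for development and maintenance. Is our exposure enough? At roughly 3 g of chow daily, a 25 g mouse takes in about 150 mg/kg per day. We can hardly suppress CSF1R at that dose and expect to spare KIT, and meaningful FLT3 inhibition is likely too. Dendritic cells turn over in days to a couple of weeks, so two months covers several rounds of impaired replacement, and it gives even long-lived mast cells time to decline. Plain diet can't tell us which kinase was responsible.

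We should therefore expect all three populations to be lower in treated mice, despite your premise. Macrophages should fall strongly in colon, fat, peritoneum and lung interstitium, with GM-CSF-supported alveolar macrophages relatively spared. Mast cells should fall through KIT inhibition, probably most visibly in lavage, and dendritic cells should fall more variably through FLT3 inhibition. To survey CSF1R dependence, we'd add a CSF1R-blocking antibody arm, or use the more selective PLX5622 with antibody confirmation. Under your assumptions, selective blockade would deplete macrophages while leaving the other two counts about unchanged.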